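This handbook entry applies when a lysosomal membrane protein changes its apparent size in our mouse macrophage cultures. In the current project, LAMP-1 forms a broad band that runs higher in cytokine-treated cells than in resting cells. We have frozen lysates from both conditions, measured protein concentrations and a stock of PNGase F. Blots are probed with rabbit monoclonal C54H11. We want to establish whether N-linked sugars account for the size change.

Use the standard digestion and read the shift in the usual way.

1. Check the target and clone, because a shift is visible only if binding survives. With mouse LAMP-2 and rat monoclonal GL2A7, expect PNGase F to erase the signal, although findings vary among laboratories and users should test this on their own lysate. Here the target is LAMP-1, and C54H11 detects it after digestion. No replacement is needed.

2. Predict the product's size so that you can recognize it. Multiply the mature residue count by 0.11 kDa. About 380 residues gives roughly 42 kDa, with some allowance for remaining O-glycans.

3. Take two equal portions of each lysate and heat them in the enzyme supplier's denaturing buffer. Unfolding exposes attachment sites that the enzyme would otherwise reach poorly.

4. Cool the tubes, then add reaction buffer and nonionic detergent as the supplier directs. The detergent keeps SDS from inhibiting the enzyme.

5. Add PNGase F to one portion and an equal volume of buffer to the other. Incubate them together at 37 °C for the recommended time. The mock reveals any changes caused by handling alone.

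6. Run all four reactions on one gel, transfer them and probe with C54H11. Keep the membrane whole, since the product will lie far below the starting band.

7. Probe the same reactions for a second glycoprotein, such as LIMP-2 with E2Z5F. This antibody also tolerates digestion, so its shifted band gives separate evidence that the enzyme worked.

8. Compare the positions. If the mock bands differ and the digested bands meet near the predicted mass, report a difference in N-glycosylation. If a gap remains, rule out incomplete digestion before considering other modifications. If the mock signal has disappeared, investigate handling or proteolysis and repeat.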